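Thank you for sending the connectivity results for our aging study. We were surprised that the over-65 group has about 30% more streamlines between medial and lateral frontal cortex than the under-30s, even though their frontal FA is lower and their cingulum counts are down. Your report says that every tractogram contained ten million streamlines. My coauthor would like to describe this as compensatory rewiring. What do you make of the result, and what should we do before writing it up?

I wouldn't call this rewiring, as two tracking effects are more likely. With a fixed ten million streamlines, losses in the cingulum and elsewhere inflate other connections' share. Also, as dominant bundles weaken, streamlines cross them more easily, so counts can rise without any new fibers.

Before writing, recompute connectivity using SIFT2 weights scaled by mu, with a common response function and intensity normalization. Then compare fiber density separately for each direction in the crossing regions, using fixel-based analysis. Stable or reduced medial-lateral density alongside weaker crossing bundles would support an artifact. Check motion, atrophy and white matter hyperintensities too.

Even a surviving increase would need a link to better cognition, ideally longitudinally, to suggest compensation. For now, report a greater share of reconstructed streamlines alongside lower FA.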